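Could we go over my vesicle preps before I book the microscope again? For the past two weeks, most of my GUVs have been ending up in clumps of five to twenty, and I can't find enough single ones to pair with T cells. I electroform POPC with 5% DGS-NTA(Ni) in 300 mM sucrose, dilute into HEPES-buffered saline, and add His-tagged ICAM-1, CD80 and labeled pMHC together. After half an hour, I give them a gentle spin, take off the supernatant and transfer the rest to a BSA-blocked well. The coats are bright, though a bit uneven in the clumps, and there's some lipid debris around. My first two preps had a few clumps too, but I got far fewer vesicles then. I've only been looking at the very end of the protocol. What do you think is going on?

My best bet is that the spin is packing your vesicles together, and that the proteins then hold them there. Higher yields would make both problems worse, since you get more contacts and less protein per vesicle.

To find out, image one prep in sucrose, after dilution into saline, after coating and after spinning. Carry a protein-free aliquot alongside, and compare them at the same density. The step where clumps appear points to the fix:

1. If they appear after the spin, drop it. Coat at a three- to fivefold lower vesicle density, let the vesicles settle in the blocked well for 15 to 20 minutes, and wash with several gentle half-volume exchanges. Free protein must still come out, because it can bind the T cells.

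2. If they appear during coating, suspect bridging by proteins with more than one His tag, such as aggregates, Fc fusions or CD80 dimers. Spin the stocks at top speed in a cold microfuge for 10 minutes, and add the vesicles to the premixed proteins so they coat quickly and evenly. Dropping to 1 or 2% nickel lipid leaves fewer empty sites to bridge to. Try each protein alone at its usual loading to find the offender, starting with the pMHC if it is refolded, labeled class I, which can bind itself across touching vesicles. Look for contacts brighter than the two free membranes added together. If you see them, keep the vesicles dilute so they rarely meet, and record any patches before adding T cells. The batch can still be fine for recognition.

3. If they appear in saline alone, salt is screening their repulsion, and debris or deflation may be helping them stick. Match the osmolarities to within about 10 mOsm, leave out calcium and magnesium until the cells go in, and use fresh lipid in a thinner film. Harvest gently, without scraping.

The uneven coats may simply reflect protein gathering at contacts or being excluded from them, so judge coating on single vesicles.

For the next session, I'd combine dilute coating, cleared proteins and no spin, with 0.1% BSA in the buffer and a cut pipette tip. If clumps persist, add 1 to 2% PEG2000 lipid, checking that T cells still respond. An ordinary phase contrast microscope will do for counting clumps.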